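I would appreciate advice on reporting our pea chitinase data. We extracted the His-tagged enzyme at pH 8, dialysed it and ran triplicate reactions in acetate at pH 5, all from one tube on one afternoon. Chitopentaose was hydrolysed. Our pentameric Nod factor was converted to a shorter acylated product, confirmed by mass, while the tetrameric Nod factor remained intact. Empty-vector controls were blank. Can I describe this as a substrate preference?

Patterns like yours arise when an enzyme's binding cleft accommodates some Nod factors better than others. Preparation and assay conditions become suspect when a chitinase digests chitin oligomers but no Nod factor at all. That calls for extraction at pH 7.5, immediate glycerol and neutralisation, and a fresh assay at pH 7. Your enzyme, however, cleaved the pentameric Nod factor in the same session, so its activity on these molecules survived your procedure. Keep your protocol and report the preference, stating the pH, incubation time and detection limit.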